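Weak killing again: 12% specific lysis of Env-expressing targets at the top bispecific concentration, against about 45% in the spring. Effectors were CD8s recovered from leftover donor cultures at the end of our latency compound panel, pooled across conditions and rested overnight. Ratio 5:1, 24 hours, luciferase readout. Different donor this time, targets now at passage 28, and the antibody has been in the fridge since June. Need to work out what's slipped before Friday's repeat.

My best bet is the effectors. CD8s from a latency panel can stay impaired well beyond an overnight rest: HDAC inhibitors such as romidepsin and panobinostat suppress killing, as can bryostatin, and pooling mixes those cells into every well. For Friday, isolate CD8s from untreated PBMCs by negative selection, rest them overnight, and aim for over 85% viability.

If you can, run one small plate beforehand at 5:1 to separate the suspects, in this order:

1. Compare any remaining pooled CD8s with untreated cells from the same donor. Restored killing implicates the compounds or time in culture.
2. Include the spring donor or another known good one, since donors can differ severalfold. A weak donor may need 10:1 or 48 hours.
3. Stain the targets for Env alongside an early passage. A growing Env-negative fraction caps lysis while still making luciferase, so thaw an early vial today.
4. Titrate the fridge antibody against a frozen aliquot, if available. If it has lost potency, replace it. The full curve will also reveal any hook effect at the top dose.

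Calculate lysis against targets plus the same effectors without antibody, and include a detergent control. If there's no time for a pilot, use untreated CD8s from a proven donor, frozen antibody and your youngest healthy targets on Friday.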